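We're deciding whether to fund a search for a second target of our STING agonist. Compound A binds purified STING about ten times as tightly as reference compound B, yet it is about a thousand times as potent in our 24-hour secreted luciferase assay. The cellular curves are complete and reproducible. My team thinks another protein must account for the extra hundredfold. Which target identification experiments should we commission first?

Hold off on the target search until you have measured the cellular gap at several times. Your unexplained hundredfold depends on one reading of an accumulating signal. A slow agonist's EC50 can continue to decline after a fast one's stabilizes, potentially widening their separation more than tenfold. Support for that magnitude is limited, so establish it for your compounds.

Run entire curves in parallel at 8 and 24 hours, with room for 100-fold shifts and well-defined early plateaus. Work out EC50_B/EC50_A at each time, then divide the late ratio by the early one. Across independent repeats, test whether the log of this quotient departs from zero. If it does, add time points to look for a stable value.

Then compare STING phosphorylation against a loading control during the first several hours, dosing each agonist at its EC80 as defined at 24 hours. Later onset could reflect nothing more than slow binding or uptake of a dilute compound.

If the ratio drifts, report it by time and don't treat any single value as the discrepancy to explain. If it holds, the discrepancy stands for that window, though you should examine intracellular exposure before invoking another protein.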